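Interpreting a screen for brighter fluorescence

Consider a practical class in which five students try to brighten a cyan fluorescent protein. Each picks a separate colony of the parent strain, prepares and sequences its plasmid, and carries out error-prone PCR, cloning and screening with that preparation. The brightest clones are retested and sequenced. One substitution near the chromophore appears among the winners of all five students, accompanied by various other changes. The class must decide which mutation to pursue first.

The recurring substitution is the right first choice.

Recurrence can mislead when all the winners come from one library. A minor template variant or an early copying error may spread through that library during amplification or cloning, so that the winners inherit it whether or not it helps. In that situation, a few randomly picked, unscreened clones are needed to show what was already common.

Here, however, each student began with a separate colony and built a separate library. A chance variant that took over one preparation would not take over the other four, and a mutation carried by the parent strain as a whole would have appeared in the plasmid sequences. The substitution has been recovered independently, so the class can read its recurrence in the ordinary way and proceed to confirmation.

1. Align each winner with the parent and record all the differences. Count identical clones from the same student once.

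2. Rank the substitutions by the number of libraries in which they were recovered. The change near the chromophore, found in all five, heads the list.

3. Choose secondary candidates from the other mutations, looking for different substitutions in one region or with similar chemistry.

4. Build each candidate individually in a sequence-verified parent purified from a single colony. This separates its contribution from those of the changes that accompanied it.

5. Transform fresh cells, grow replicate cultures beside the parent under the same conditions, and compare fluorescence after correcting for cell density.

6. If a secondary candidate does nothing alone, combine it with the leading substitution and measure again, since one change may depend on another.

The independent recoveries justify testing the recurring substitution first, and the rebuilt mutant will establish how much brightness it supplies.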